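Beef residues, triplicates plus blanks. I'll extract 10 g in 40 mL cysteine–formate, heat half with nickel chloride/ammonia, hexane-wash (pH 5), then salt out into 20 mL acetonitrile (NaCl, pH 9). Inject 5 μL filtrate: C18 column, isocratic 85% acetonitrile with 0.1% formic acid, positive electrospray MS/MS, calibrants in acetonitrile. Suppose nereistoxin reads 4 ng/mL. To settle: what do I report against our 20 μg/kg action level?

Let's start with the arithmetic. Half the extract represents 5 g of beef and ends up in nominally 20 mL of acetonitrile. At 4 ng/mL we have 80 ng, or 16 μg/kg. That assumes complete recovery and equal response in samples and standards, and a combined shortfall of just 20% would put us at the action level.

Now we follow the injection. Nereistoxin is a small amine, protonated in formic acid, so on C18 in 85% acetonitrile it will have almost no retention. It emerges near the solvent front with whatever salt, cysteine and polar meat constituents entered the wet acetonitrile layer. These compete with it in the electrospray, while our clean calibrants face no such competition. Suppression well beyond 20% is likely, and a severalfold loss is plausible. Selective MS/MS transitions cannot restore ions that never formed, and clean blanks and tight triplicates won't reveal the problem.

Could we also lose it in the hexane? At pH 5 it is mostly charged and stays in water, so that loss should be small. Still, our calibrants correct for no preparation losses, so any that occur push the result lower again.

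We therefore can't report 16 μg/kg as compliant. The result is not yet valid, and the true level is more likely above 20 μg/kg. We should get proper retention, for example on a HILIC column with ammonium formate, and calibrate with blank beef spiked before extraction, or use standard additions carried through the whole method. Comparing a post-extraction spike with a solvent standard will show how much suppression we had. We then report the reanalysed value against the action level.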